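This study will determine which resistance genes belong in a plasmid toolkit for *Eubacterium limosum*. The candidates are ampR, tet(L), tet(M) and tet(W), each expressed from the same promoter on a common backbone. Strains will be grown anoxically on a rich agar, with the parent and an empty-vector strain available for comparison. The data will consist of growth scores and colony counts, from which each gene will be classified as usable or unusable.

The conventional analysis scores each gene against its namesake antibiotic alone, which risks misclassifying ampR. In this species it can fail with ampicillin yet select on carbenicillin. Our first bet is 20–25 µg/ml carbenicillin, given the window of about 15–25 for strongly expressed, plasmid-borne ampR in ATCC 8486 on reinforced clostridial agar.

We will therefore score ampR against both drugs at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, using paired 5 µl spots. Threefold spacing could miss so small a window. A dose will count as selective when the marked strain grows and the parent is fully inhibited.

The tetracycline genes will be titrated individually. We are betting on tet(M), which protects this species on agar where tet(L) and tet(W), driven by the same promoter, do not.

Confirmation will require colonies from diluted marked cells, none from matched empty-vector cells, and PCR-positive fresh transformants beside a blank no-DNA plate. We will admit any gene that passes with one drug, and exclude a gene only after a related drug also fails.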